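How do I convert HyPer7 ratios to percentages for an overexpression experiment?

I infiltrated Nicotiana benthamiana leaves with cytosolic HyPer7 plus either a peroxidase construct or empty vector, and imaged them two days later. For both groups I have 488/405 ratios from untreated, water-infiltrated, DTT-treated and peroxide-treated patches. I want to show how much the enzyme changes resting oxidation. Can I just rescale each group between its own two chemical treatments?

Not yet. DTT can oxidise HyPer7 in peroxidase-overexpressing or salicylic-acid-depleted leaves, and the resulting high "minimum" would exaggerate your enzyme's benefit. The evidence is narrow, so compare your DTT and water patches at matched times, around three minutes. Reject DTT unless it lowers the ratio.

For a replacement floor, use cytosol-targeted ascorbate peroxidase without DTT, confirming that it reads below an enzyme-free control. Lacking one, apply empty-vector wild-type endpoints throughout and label them wild-type-referenced, but only if maxima are similar. Peroxidase can suppress the maximum, in which case report ratios relative to wild-type mock.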